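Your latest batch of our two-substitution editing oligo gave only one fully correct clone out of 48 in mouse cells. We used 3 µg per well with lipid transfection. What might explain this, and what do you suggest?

The likeliest explanation is that the cells are removing the edits or incorporating only part of the oligo. A 3 µg dose is usual for a six-well plate. If you used neither a nuclease nor selection, one in 48 is actually a good result, and you mainly need to enrich or screen more.

The other 47 clones are the quickest guide, so check their traces at each position separately.

- If most are unedited, suspect mismatch repair, which strongly suppresses oligo editing in proficient cells. Placing an LNA at the mismatching bases can help evade it in nuclease-free editing, as can transient MLH1 inhibition, at some risk of background mutations. Poor delivery looks the same, so check uptake with a fluorescent oligo.
- If many carry just one substitution, partial incorporation is likely, as it increases with distance between edits. Bring them within a few bases if possible, keep at least 15 matching bases on each side, or introduce them in two rounds. In nuclease-free editing of mismatch-repair-deficient cells, an edit in the oligo's 5′ arm can be clipped off. If that is the one missing, try three phosphorothioate linkages immediately 3′ of it, alongside the current oligo.
- If you see indels and are using Cas9, the site is being repaired by end joining or recut. Cut within about ten bases of the edits and include a silent change that destroys the PAM.
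- If there are scattered extra changes within the oligo's span, synthesis errors are possible, particularly if earlier batches worked better. Send us the lot number and traces so we can review the QC and discuss a purified resynthesis.

For the next attempt, transfect actively dividing cells with 1, 3 and 5 µg per well, scaled down for smaller wells. Include a no-oligo control and any earlier batch you still have, since that comparison tests the batch directly. Amplicon sequencing of each pool after three days will show which condition is worth cloning.

Meanwhile, expand and freeze your correct clone. If you need more at the present rate, screening about 150 gives roughly a 95% chance of at least one.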